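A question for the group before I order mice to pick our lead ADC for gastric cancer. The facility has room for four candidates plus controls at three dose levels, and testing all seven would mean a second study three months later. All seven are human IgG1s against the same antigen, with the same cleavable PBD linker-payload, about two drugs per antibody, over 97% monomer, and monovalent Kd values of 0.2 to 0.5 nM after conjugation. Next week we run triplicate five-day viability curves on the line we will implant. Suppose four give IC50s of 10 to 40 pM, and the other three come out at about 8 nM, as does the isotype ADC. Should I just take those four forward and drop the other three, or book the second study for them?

The gap is 200 to 800 times, while I would typically expect two or threefold variation in a viability assay, so noise will not explain it. Affinity differs by at most 2.5 times, and drug loading and monomer content are matched. At 8 nM, antibodies with these Kd values should occupy over 90% of accessible antigen, yet those three do no better than an isotype. Their binding is apparently buying no payload delivery, perhaps because the epitope is inaccessible on cells or the complex traffics poorly.

Could the assay be unfair to them? PBD killing takes time, but five days suffices for four conjugates with the same payload, which also shows that the line has antigen, processes the linker and is sensitive. Somewhat slower uptake should still give some advantage over the isotype. Inactive payload seems unlikely too, since all three retain the isotype's nonspecific potency.

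What does a dish leave out? In a tumor, slower internalization can improve penetration, and extracellular cleavage can release a PBD that kills neighbouring cells. But penetration helps little without delivery, and the four potent candidates carry the same linker and the same capacity for bystander killing. Clearance could differ, although among similar IgG1 conjugates I would expect differences of a few times, far short of several hundred. An epitope might become accessible only in vivo, but nothing here points to that, and I am testing the very line that will be implanted.

For the second study to pay off, one of the three would have to beat the best of four working ADCs by enough to justify three months and more mice. I see no credible route to that.

If the results come out as described, I would take the four forward at three dose levels, drop the other three and not book the second study. I am highly confident in that choice.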